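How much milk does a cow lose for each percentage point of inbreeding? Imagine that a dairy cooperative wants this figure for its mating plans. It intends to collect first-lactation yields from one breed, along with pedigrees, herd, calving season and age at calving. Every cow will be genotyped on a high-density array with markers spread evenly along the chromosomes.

The first thing most analysts would try is a regression on F_UNI, which averages a frequency-weighted homozygosity score over SNPs. Consider where that homozygosity comes from.

When a cow inherits the same segment from a recent ancestor through both parents, everything in it is homozygous, including untyped variants. Let R be F_ROH, the proportion of her autosomes in homozygous runs over 1.5 Mb. Common alleles also match outside those runs, so her F_UNI is approximately U = R + D, where D is the remainder.

Write yield as y = a + bR + error. If D is unrelated to both R and the error, then cov(y, U) = b × var(R). Dividing by var(U) gives:

slope on U = b × var(R)/var(U).

Thus, if D supplies a third of U's variance, a third of the slope disappears.

Called human array genotypes follow this approximation, with the greatest loss in outbred cohorts, although results are mixed across labs. Whether cattle follow it is unsettled, because D could carry real signal for yield. Start with F_ROH and test it as follows.

1. Keep unimputed autosomal calls without linkage disequilibrium pruning. As initial filters, remove SNPs below 5% minor allele frequency, and SNPs or cows above 3% missingness.
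2. In PLINK, try the human settings with the cattle chromosome set: `--cow --homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`.
3. Validate the calls before using them. Runs should be well covered by markers, and their totals should rise with pedigree inbreeding.
4. Divide each total by the cattle autosomal length, about 2,500,000 kb. Obtain F_UNI with `--ibc`.
5. Regress yield on R, on U and on both, with identical adjustments for herd, season, age, ancestry and relatedness.
6. See whether the slope ratio approaches the variance ratio and U adds little beside R. Present both slopes if this fails or remains unclear.

A steeper slope can still be biased, for instance by management differences that track inbreeding, so retain those adjustments. If the runs are valid and the comparison does not clearly go against them, quote 0.01 × b as the estimated yield change per percentage point.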